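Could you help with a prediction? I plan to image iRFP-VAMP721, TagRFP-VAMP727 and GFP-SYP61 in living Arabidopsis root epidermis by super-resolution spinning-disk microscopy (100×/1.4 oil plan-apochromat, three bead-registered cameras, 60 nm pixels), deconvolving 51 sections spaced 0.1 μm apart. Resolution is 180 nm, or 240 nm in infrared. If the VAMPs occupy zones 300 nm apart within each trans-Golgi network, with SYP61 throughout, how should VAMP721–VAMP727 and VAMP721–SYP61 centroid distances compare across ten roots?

My first thought is whether 300 nm is measurable with 240 nm infrared resolution. Each protein has its own channel, and a centroid can be located much more precisely than the width of its blur, so 60 nm pixels and 100 nm sections should suffice.

Could colour offsets create or hide the separation? Bead registration removes most camera and objective error. Imaging into tissue can leave some axial shift, but in the epidermis, with a plan-apochromat, I would expect roughly tens of nanometres. It would need to approach 150 nm to obscure this comparison. It would also point the same way in every network, whereas real zones should be variously oriented. Network movement matters little if the three cameras expose together, since all channels move together.

If SYP61 spans both zones fairly evenly, its centroid lies near their midpoint. I therefore predict that VAMP721–VAMP727 distances will be consistently larger across the ten roots, at roughly 300 nm, against roughly 150 nm for VAMP721–SYP61. The latter will not be zero, despite the overlap, and uneven SYP61 labelling and localisation noise will make the twofold ratio approximate.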